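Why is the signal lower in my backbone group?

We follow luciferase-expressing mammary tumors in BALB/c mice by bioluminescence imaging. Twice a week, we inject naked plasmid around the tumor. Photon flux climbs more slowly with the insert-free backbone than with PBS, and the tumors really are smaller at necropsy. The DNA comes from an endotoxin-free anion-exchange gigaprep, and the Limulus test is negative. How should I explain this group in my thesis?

Most people would cite the negative Limulus test and credit CpG motifs. The flaw is that the test misses some bacterial immunostimulants, so DNA reading below 0.1 EU/ml may still carry something that slows tumors. That holds whether you measure photons or diameters.

Before writing an explanation, extract the DNA with Triton X-114. This can remove most of the activity while leaving every CpG in place. Save some unextracted backbone, and use endotoxin-free reagents.

1. Mix the detergent with ten volumes of TE, pH 8.0. Leave it for six hours at 4°C and overnight at 37°C. Keep only the bottom layer, without the cloudy interface. Do this three times, then refrigerate it.
2. Adjust your plasmid to 0.8 mg/ml in TE and add sodium acetate, pH 5.2, to 0.3 M.
3. Vortex in 0.03 volumes of the detergent and put the tube on ice for 15 minutes.
4. Give it ten minutes at 37°C, then two minutes at 400 × g. Spin at room temperature, or the layers will merge again.
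5. Move the top layer to a new tube, and do steps 3 to 5 twice more.
6. Add 0.7 volumes of room-temperature isopropanol, pellet, and rinse with cold 70% ethanol. Allow one to two days in TE at 4°C to dissolve, then dilute in PBS.

Now image mice given PBS, the saved backbone, or its extracted counterpart, at equal dose and supercoiled fraction. You need the growth curves, because Limulus can be negative for both preparations and survival may not differ. If the lag vanishes, contamination is the likeliest explanation. If it stays, look into DNA sensing.

This advice rests on a small evidence base, and the contaminant is unidentified, so your own check matters. Either way, extract your therapeutic plasmid identically and judge it against extracted backbone.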